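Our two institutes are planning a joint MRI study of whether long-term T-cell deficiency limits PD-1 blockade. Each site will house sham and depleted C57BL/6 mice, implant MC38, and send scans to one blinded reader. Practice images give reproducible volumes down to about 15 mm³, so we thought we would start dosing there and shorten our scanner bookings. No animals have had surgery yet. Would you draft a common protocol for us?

Hold off on fixing enrollment at 15 mm³. Such early tumors can respond even in severely depleted animals, so both sites could agree on a misleading negative result.

First, make the hosts. Inject 200 µg anti-Thy1.2 intraperitoneally, perform thymectomy one week later, and wait six weeks. Confirm T-cell counts below 20% of sham values, because milder loss may not show with MC38.

Second, have each institute test anti-PD-1 alone against isotype in both hosts over a range of sizes that includes 100–200 mm³. Laboratories get different answers with these larger tumors, and yours may too. If one size separates the hosts at both sites, adopt it.

Third, if none does and advanced tumors resist in controls, move to chemoradiotherapy before blockade. It probably supplies antigen and makes the response depend on T-cell expansion in lymph nodes, so controls can benefit where depleted mice cannot.

- Seed 100,000 cells subcutaneously in the thigh.
- Randomize within site and host at 100–150 mm³. Use calipers (length × width²/2) for entry, since MRI volumes may differ.
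- That same day, day 0, treat all four arms with 12 Gy, shielding the body, and one 4 mg/kg intraperitoneal cisplatin injection.
- Administer anti-PD-1 or isotype on days 2, 5 and 8, at 10 mg/kg intraperitoneally.
- Record volumes three times per week up to the approved humane endpoint.

Fourth, rehearse this at each site, as its evidence base is narrow. Look for a transient slowdown in isotype-treated shams and a distinct improvement with anti-PD-1. If shams do not improve, you cannot judge the hosts. If both hosts improve alike, explore a tougher setting.

Finally, model log MRI volume with site as a fixed effect and mouse as a random effect, testing host × treatment × time. Publish all the settings you explored. Findings from the combined regimen will describe blockade following chemoradiotherapy, in mice that only partly model immune aging.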